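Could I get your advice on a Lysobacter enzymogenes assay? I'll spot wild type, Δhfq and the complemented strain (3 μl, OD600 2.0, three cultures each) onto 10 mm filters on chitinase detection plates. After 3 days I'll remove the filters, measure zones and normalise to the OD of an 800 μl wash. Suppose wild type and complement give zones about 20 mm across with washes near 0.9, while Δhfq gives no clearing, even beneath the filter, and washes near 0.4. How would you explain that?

Let's follow a Δhfq cell onto the filter. It arrives in a dense drop, the liquid soaks away within minutes, and it starts feeding on whatever diffuses up from the agar. Any chitinase it releases passes down into the plate, where digestion accumulates for three days. Lifting the filter doesn't erase that record.

Could our cell simply have stalled or died? We applied 3 μl at OD 2.0, which would read about 0.0075 in an 800 μl wash. Reaching 0.4 means roughly a fiftyfold increase, against 120-fold for wild type, so the mutant grew well and finished only about one doubling behind.

Could that lag leave it making too little enzyme, or never reaching the crowded, hungry state that favours production? With normal output per cell and 45% of the biomass, we would expect a smaller zone, but still obvious clearing beneath the filter, where enzyme is most concentrated. Wild type clears about 5 mm beyond the edge. For delay to explain a blank plate, the mutant would have to spend virtually all three days uninduced despite forming a dense patch, which is unlikely from so modest a growth defect.

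We would therefore conclude that Hfq is needed for detectable extracellular chitinase activity under these conditions, with complementation tying the defect to hfq. Poorer growth is a separate, milder phenotype, and we would report the mutant's activity as below detection. The plate cannot tell us whether synthesis or secretion fails, but comparing chitinase transcript and protein in cells with protein in the supernatant would.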